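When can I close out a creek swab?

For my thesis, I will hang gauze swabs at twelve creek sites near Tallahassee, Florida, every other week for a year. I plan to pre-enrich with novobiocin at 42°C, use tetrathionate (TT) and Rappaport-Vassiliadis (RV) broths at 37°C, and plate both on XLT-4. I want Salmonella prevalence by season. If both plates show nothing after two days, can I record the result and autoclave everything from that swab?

Don't autoclave the pre-enrichment until you have plated it directly. With southeastern US creek swabs and your culture conditions, some Salmonella fails to come through either broth yet grows when the pre-enrichment goes straight onto XLT-4. Stopping where you propose can cost you about 20% of your positives or more. Broth recovery also shifts through the year, so a season of poor culture can pass for a season without Salmonella.

Use this procedure in a biosafety level 2 laboratory.

1. Put each swab in 100 mL buffered peptone water with novobiocin at 40 mg/L, and shake it at 42°C for 20–24 hours.
2. Add 1 mL of the culture to 10 mL TT and 0.1 mL to 10 mL RV. Give both 20–24 hours at 37°C.
3. Save the remaining pre-enrichment. Refrigeration is the first thing to try, although the ideal storage is still undetermined. You can avoid the wait by streaking it right away.
4. Streak the two broths onto XLT-4 and allow 24–48 hours at 37°C.
5. When both are negative, streak the saved pre-enrichment onto XLT-4 and incubate it the same way. This is the step that wins back missed positives.
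6. Purify anything suspect and confirm it by agglutination with Salmonella antiserum. Use PCR or mass spectrometry if the reaction is unconvincing.
7. Score the swab positive if any route gives a confirmed isolate, and write down which one did.

If you later serotype with the sequencing method CRISPR-SeroSeq, expect the pre-enrichments from rescued swabs to fail often. Those swabs still count as positive.

Use identical routes in every season, so that a change in procedure cannot create a trend. Close a swab as "not detected" only after both broths and the direct plate have yielded no confirmed isolate.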